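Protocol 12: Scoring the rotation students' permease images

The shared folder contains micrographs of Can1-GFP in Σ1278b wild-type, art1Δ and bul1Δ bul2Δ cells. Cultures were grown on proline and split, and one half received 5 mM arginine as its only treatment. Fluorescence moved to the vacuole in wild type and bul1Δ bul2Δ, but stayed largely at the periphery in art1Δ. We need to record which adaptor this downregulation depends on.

1. Check the stimulus. Proline can conceal adaptor requirements when cycloheximide triggers endocytosis, and that experiment calls for substrate-free ammonium medium. These cultures received only arginine, so score them as they are.
2. Outline each cell just outside and inside its membrane, then divide mean rim intensity by mean interior intensity. Internalisation reduces this value.
3. Compare treated and untreated halves within each strain, because starting values can differ.
4. Record Art1 dependence if art1Δ largely prevents the decrease. This is expected, since arginine transport exposes Can1's Art1 recognition site.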